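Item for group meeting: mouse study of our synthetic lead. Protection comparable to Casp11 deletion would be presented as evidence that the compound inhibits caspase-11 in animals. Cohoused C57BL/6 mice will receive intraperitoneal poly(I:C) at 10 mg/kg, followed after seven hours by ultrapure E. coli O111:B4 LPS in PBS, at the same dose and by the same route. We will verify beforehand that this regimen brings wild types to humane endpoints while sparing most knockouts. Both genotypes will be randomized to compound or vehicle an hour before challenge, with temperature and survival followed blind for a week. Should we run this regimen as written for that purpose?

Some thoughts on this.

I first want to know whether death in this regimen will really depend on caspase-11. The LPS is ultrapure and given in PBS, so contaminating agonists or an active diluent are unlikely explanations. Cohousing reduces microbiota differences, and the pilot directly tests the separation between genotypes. But that separation only shows that caspase-11 is needed. What else might be? Poly(I:C) induces the enzyme without TLR4, yet the challenge still stimulates TLR4, and death could require both. A lead that only blocked that receptor would then look just like Casp11 deletion.

Logic takes me only as far as that possibility. It has been observed experimentally that primed Tlr4 knockouts tend to survive 10 mg/kg, and that it takes roughly 25 mg/kg to overcome this, though the threshold is thinly established and may vary between colonies.

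Could we just add a Tlr4 knockout arm? At this dose its vehicle controls would probably live, leaving nothing to rescue. An enzyme assay would not be enough either, since a compound can inhibit caspase-11 in a tube and protect mice by another route.

I would therefore change the regimen. Titrate LPS around 25 mg/kg in PBS in all three primed genotypes, and take the lowest dose that reliably brings Tlr4 knockouts to humane endpoints while Casp11 knockouts still fare better. Drop the requirement that most Casp11 knockouts survive, and size the study for rescue of only about a quarter. Then test compound against vehicle in Tlr4 knockouts as well as wild types for the full week. Protection in both would show that TLR4 blockade cannot be the whole explanation.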